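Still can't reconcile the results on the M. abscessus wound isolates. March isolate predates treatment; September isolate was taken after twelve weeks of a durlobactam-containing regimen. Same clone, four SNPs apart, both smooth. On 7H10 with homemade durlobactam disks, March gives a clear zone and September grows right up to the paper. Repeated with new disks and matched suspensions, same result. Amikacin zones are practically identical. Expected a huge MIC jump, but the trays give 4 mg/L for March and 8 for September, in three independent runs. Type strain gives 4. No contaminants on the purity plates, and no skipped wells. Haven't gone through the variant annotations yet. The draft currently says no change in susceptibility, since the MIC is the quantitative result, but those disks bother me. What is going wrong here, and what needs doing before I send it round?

Your disks are probably right. Acquired durlobactam resistance in M. abscessus, especially from loss of PonA1, can be high on agar yet barely move the broth MIC, however often you repeat the trays. The repeats and matching amikacin zones argue against bad disks or inoculum, so take "no change in susceptibility" out of the draft.

- Get agar MICs first. Run both isolates and the type strain by 7H10 agar dilution, from 0.5 to 256 mg/L, alongside trays using the same suspensions, stock and temperature. An independently repeated rise of at least fourfold on agar at day five supports reduced susceptibility. Why the formats disagree is unclear, and adding 7H9 and Mueller-Hinton in both helps separate composition from surface growth.
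- Slow growth under drug is next likeliest. Read both formats on days three, five and seven, using March to control for drug decay.
- A resistant minority could show in a heavy lawn yet be missed in wells. Count colonies from dilutions on drug and drug-free agar, and retest growth from beside the disk.

Annotate those four SNPs today, and check indels and deletions too. Look first for a frameshift or premature stop in ponA1, then at other penicillin-binding proteins, L,D-transpeptidases and the beta-lactamase. A disrupted ponA1 would be a strong candidate, but an intact gene doesn't exclude resistance.

If the draft must go now, write: "Broth MICs were within one dilution (4 and 8 mg/L), but the September isolate reproducibly showed no durlobactam zone on 7H10. Broth testing cannot exclude resistance. Reduced susceptibility is suspected, pending agar MICs." Tell the treating team too, if treatment is ongoing, noting that the effect on combination therapy is unknown.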